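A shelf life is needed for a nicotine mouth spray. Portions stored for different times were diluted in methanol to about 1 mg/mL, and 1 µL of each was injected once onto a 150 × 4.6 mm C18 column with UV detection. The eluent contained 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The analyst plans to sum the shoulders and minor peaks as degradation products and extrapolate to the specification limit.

That extrapolation requires each shoulder to come from the spray, so consider how a peak forms.

Protonated nicotine barely sticks to C18. Its retention, k = (tR − t0)/t0, where t0 is the void time, comes mostly from hexafluorophosphate. Approximately, k = a + b ln C for salt concentration C. Hence dk/dC = b/C, and a small local shortage matters four times as much at 5 mM as at 20 mM.

Each injection delivers strong solvent, no counterion and about 6 mM of a base that accepts two protons. This could upset the local equilibrium. The mechanism is unsettled, but even such a plug, under 0.1% of the void volume, can produce distortions that change between runs and resemble degradation.

It follows that you should raise the salt to 20 mM and dilute the spray in mobile phase. If neither can change, inject 0.5 µL. The safe limit depends on your system, so overlay six injections of the strongest sample, comparing shoulders, widths, tailing and areas. Then remeasure the stored portions, checking the UV spectra of extra peaks, before fitting a shelf life.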